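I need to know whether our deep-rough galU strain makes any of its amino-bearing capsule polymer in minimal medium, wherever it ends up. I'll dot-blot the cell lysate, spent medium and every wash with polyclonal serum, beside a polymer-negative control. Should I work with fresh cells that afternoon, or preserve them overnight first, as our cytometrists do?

Choosing fresh material can mean passing up a useful treatment that the signal would have tolerated. Worm microscopists, for instance, can scald away gut background and still see membrane-anchored fluorescent reporters. With your strain, cytometrists rightly use dilute formalin before washing: polyclonal binding persists, whereas live cells can stain weakly and unevenly, probably because capsule falls off.

But shedding misleads only when the shed material goes unmeasured, or when location matters. Your cells may well lose capsule, yet it will land in another fraction that you are blotting, and a specific spot in any fraction answers your question. Use fresh cells that afternoon, and compare each spot with its negative control.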